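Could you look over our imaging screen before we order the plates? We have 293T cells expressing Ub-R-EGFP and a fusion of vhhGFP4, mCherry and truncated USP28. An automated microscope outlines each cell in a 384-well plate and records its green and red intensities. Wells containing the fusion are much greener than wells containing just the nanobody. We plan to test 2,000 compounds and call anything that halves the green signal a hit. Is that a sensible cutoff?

Even a perfect inhibitor might miss that cutoff. A tightly bound deubiquitinase can protect the reporter without cutting ubiquitin, whether you read it by microscope or cytometer. The nanobody alone can underestimate this protection, so your present contrast does not establish an assay window.

Run a pilot with a weaker tether. Introduce R35Q into vhhGFP4, changing the arginine immediately before the conserved framework 2 tryptophan. Image the original and mutant nanobodies, each carrying active USP28, catalytically dead USP28 or no enzyme, and include untethered USP28. Compare green intensity among cells with matching red intensity.

You want the dead fusion to become dim while the active fusion stays well above untethered enzyme. Try E103Q instead if necessary, but do not combine the two, because that loses the benefit of recruitment. Subtracting a bright dead-enzyme background will not help, since little signal would remain.

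Once a validated inhibitor clearly dims the chosen construct over 16–24 hours, set your cutoff from inhibitor and vehicle wells. Retest hits against a second tethered deubiquitinase to catch nonspecific effects.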